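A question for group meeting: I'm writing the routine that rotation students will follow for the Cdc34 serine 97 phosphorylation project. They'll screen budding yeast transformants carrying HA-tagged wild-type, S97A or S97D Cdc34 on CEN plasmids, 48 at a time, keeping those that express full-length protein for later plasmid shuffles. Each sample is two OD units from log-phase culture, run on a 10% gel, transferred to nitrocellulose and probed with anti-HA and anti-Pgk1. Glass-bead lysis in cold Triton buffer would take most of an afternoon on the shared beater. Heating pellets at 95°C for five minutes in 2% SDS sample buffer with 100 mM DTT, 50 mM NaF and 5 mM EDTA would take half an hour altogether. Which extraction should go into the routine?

This screen only asks whether each transformant makes full-length tagged protein, so I do not need native Cdc34 or complete recovery. My main doubt about heating is the yeast wall, which makes direct SDS extraction incomplete. But these are log-phase cells, Cdc34 and Pgk1 are modest-sized soluble proteins, and two OD units should be ample for an HA blot even from a CEN plasmid. Hot SDS also inactivates proteases quickly, whereas a long queue of Triton lysates gives them time to clip the protein.

What else will the buffer do? DTT at 95°C will cleave the ubiquitin thioester on Cdc34's catalytic cysteine. That would ruin a charging assay, but here it helpfully collects the protein into one band. EDTA binds metals, but nothing downstream needs them, and together with DTT it tends to loosen the wall. NaF adds some salt, but 50 mM is tolerable on a gel, and sodium does not precipitate dodecyl sulfate as potassium does. Whether it preserves every phosphate is irrelevant to anti-HA, whose linear epitope survives heating. The mutations could impair function, but the cells still carry wild-type CDC34 before the shuffle, so that should not prevent screening.

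The loading control does put a second band near the one I care about. Pgk1 is about 45 kDa, and acidic Cdc34 runs above its predicted 34 kDa, higher still with a tag. There is a risk that a student could mistake one for the other, but bead beating would not change that.

I am confident that the five-minute hot SDS extraction is the right one for the routine. I would have students resuspend the pellets, heat, spin and load the supernatant, then image anti-HA before probing for Pgk1 so that the bands cannot be confused.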